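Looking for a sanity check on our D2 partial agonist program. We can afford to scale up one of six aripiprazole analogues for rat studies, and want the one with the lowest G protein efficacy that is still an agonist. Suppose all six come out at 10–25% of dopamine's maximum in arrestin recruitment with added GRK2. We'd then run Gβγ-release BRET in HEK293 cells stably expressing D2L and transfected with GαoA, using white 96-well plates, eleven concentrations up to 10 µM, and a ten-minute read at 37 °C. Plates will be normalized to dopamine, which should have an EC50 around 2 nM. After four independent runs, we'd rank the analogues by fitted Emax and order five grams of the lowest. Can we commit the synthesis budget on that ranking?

The ranking is useful only if differences in efficacy appear as differences in plateau. Incomplete curves are unlikely to prevent that, since 10 µM should saturate D2 for reasonably close aripiprazole analogues. Slow binding could distort potency at ten minutes, but matters much less at the saturating concentrations that define Emax. Plate normalization and four runs should handle ordinary variation. Accidentally selecting a pure antagonist is also unlikely if all six recruit arrestin.

Receptor reserve is harder to dismiss. Dopamine's expected EC50 of 2 nM lies far below its typical affinity in intact cells, which is hundreds of nanomolar or weaker. That suggests a small fraction of receptors can produce most of the signal, as is plausible with stably expressed D2L and added GαoA, to which it couples very efficiently. Assuming an affinity of 200 nM, a simple operational model puts a compound with a tenth of dopamine's efficacy at about 92% of dopamine's maximum, and one with a quarter at about 97%. These are illustrations, but they show how a large efficacy difference could shrink to the size of assay error. Results from different labs are mixed on whether GαoA BRET compresses plateaus this far. Four runs could yield excellent curves and a lowest compound whose position means little.

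The arrestin results do not remove this risk. Recruitment is largely unamplified, so responses of 10 to 25% are compatible with nearly full G protein responses. Nor can they replace the G protein ranking, because the analogues may differ in pathway bias.

The direct test is to repeat the BRET curves with fewer functional receptors, which costs a few plates against five grams of synthesis and a rat study. Pretreatment with an irreversible antagonist such as phenoxybenzamine, followed by washout, can be titrated until dopamine's curve shifts rightward and its maximum just begins to fall.

The budget should not be committed on the ranking as designed. Compression is a substantial risk, though not yet demonstrated, and confidence in that judgment is high. Run all six with and without partial receptor inactivation, and scale up the analogue that is reproducibly lowest with reserve reduced while remaining a clear agonist in untreated cells.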